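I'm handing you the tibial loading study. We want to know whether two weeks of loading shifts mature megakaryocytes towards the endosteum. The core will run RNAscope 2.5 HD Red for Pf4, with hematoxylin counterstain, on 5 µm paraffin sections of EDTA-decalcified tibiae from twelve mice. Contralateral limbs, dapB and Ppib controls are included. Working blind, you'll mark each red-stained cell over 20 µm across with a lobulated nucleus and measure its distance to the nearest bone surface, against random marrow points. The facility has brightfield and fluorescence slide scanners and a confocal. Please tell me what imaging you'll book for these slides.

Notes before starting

I need three things from each image: red cytoplasm, a lobulated nucleus and the nearest bone edge. The Fast Red product is visible in transmitted light and also fluoresces, so all three instruments are candidates. Would fluorescence find cells I'd otherwise miss? It might for a scarce transcript, but Pf4 is very abundant in megakaryocytes, and I'm marking whole cells over 20 µm across. Merged dots cost me nothing because I'm not counting them. Fluorescence would also lose the direct view of hematoxylin that I need for nuclear shape.

Could there be so much precipitate that it hides the lobes? Most of the message is cytoplasmic, and at 5 µm these big nuclei will usually be cut through, with little cytoplasm lying over them. Some profiles will miss the nucleus altogether, but that happens in both limbs, and a confocal can't recover tissue that went into the next section.

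Pf4 RNA also leaves the cell in platelets, so I expect red specks in sinusoids, and perhaps signal in some small marrow cells. Neither should pass the size and nuclear criteria. The red deposit itself can dissolve in alcohol, but drying the slides before mounting is part of the core's standard kit procedure, and Ppib would reveal a general loss of signal, whether from mounting or decalcification.

That leaves my reference surface. EDTA removes the mineral, but the collagen matrix stays, and its boundary with densely nucleated marrow is easy to trace in transmitted light. Any lifting or marrow retraction during retrieval would be visible in the same image, and different optics wouldn't mend it. What matters more is coverage, since the nearest trabecula could lie outside a small field and the random points must sample the same marrow space.

I'll book the brightfield slide scanner for whole sections at 40×, with loaded limbs, contralateral limbs and controls on the same settings. I'm quite sure that supplies everything this measurement needs.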